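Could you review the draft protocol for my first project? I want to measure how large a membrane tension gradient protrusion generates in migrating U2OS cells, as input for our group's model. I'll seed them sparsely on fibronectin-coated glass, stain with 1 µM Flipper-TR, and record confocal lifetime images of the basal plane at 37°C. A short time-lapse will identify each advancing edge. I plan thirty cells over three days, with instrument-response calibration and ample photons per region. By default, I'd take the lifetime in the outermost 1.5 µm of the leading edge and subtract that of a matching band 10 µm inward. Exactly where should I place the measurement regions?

Flipper-TR lifetime reflects how tightly the surrounding lipids squeeze the probe. Tension changes that packing, but so does lipid composition, and each pixel averages every labelled membrane in the focal volume. So I need to consider whether the outer band could differ from the inner one without any protrusion.

Photon noise and instrument drift don't worry me much, given ample counts, calibration and subtraction within each image. Geometry is harder to dismiss. A lamellipodium is roughly 200 nm thick, well below confocal axial resolution, so the outer band includes both dorsal and ventral membrane. Ten micrometres inward, the dorsal surface may be leaving the focal volume, while internal membranes that have taken up dye can enter it and shorten the lifetime. Adhesion and lipid composition may also differ between the periphery and the interior.

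Any of these could produce a reproducible difference at an edge that is standing still. Thirty cells would only make that offset more precise, and the model would receive it as tension generated by protrusion. Moving the inner band closer would reduce the thickness mismatch, but would also sacrifice part of any real gradient.

What I need is an edge with similar geometry that isn't advancing, and the planned time-lapse already identifies those. A stalled, flat stretch of the same cell is best. I'd avoid the retracting tail and concave sides lined by stress fibres, since they have their own mechanics. The match won't be perfect, but it should remove much of the shared offset.

The default subtraction alone carries a real risk of crediting protrusion with an ordinary edge effect. I'd therefore place two pairs of regions per cell in the same focal plane: the outermost 1.5 µm and a band 10 µm inward at the advancing edge, and an identical pair at a stationary, well-spread edge. I'd give the modellers the advancing difference minus the stationary difference, as a protrusion-associated lifetime change, since expressing it as tension requires a calibration in these cells.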